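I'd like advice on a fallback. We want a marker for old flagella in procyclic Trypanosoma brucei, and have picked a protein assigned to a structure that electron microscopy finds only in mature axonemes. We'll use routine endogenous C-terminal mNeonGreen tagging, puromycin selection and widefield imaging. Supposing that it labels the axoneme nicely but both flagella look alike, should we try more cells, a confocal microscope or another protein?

All three options assume that attaching the label leaves the behaviour you chose it for intact. But where a molecule binds and when it gets there can be controlled separately, so a label may spare one and spoil the other.

Your marker relies entirely on lateness. The construct removes the native 3′ untranslated region (UTR) from the transcript, possibly changing expression, and the tag could weaken interactions that keep the protein out of growing flagella. If the fusion really enters early, better optics and larger samples will just confirm that, and you could abandon a good candidate.

Try the other terminus first. Two proteins of the ponticuli, bridges inside mature doublets, favour the old flagellum with N-terminal tags, whereas C-terminal tags disrupt that bias. Nobody knows how widely this applies. Keep mNeonGreen, retain the native 3′ UTR, and examine cells with two kinetoplasts and one nucleus, where the new flagellum is posterior. If tagging was masking late addition, that flagellum should now be dimmer per unit length. Since N-terminal tags can also perturb proteins, confirm any difference with an antibody on wild-type cells.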